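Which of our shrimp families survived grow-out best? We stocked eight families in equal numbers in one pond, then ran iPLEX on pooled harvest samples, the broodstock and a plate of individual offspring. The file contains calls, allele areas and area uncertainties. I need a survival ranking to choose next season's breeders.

The usual start is raw area ratios, but spurious small peaks can distort the frequencies behind your ranking. Subtract each peak's uncertainty from its area first, which can tighten homozygotes while hardly shifting heterozygotes. With corrected areas x (A) and y (B), discard totals below about 3, zero negatives, and compute p = atan2(y, x)/(π/2).

Before fitting family shares, interpolate pool p through each SNP's AA, AB and BB means to 0, 0.5 and 1, clamping outside. Heterozygote-only correction misses displaced homozygotes. Better rankings from subtraction are unproven, so compare cluster plots with and without it.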